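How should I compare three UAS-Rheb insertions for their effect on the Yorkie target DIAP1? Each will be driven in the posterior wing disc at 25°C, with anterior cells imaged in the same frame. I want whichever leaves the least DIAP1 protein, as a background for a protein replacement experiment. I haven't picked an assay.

Disc-to-disc variation would worry most people, but your anterior cells provide an internal reference. The subtler issue is that broad treatments can move a product by unexpected routes, as when heavy proteasome inhibition lowers an introduced protein by somehow depleting its RNA. High TOR similarly reduces DIAP1, apparently post-transcriptionally, and bantam too, without detectably reducing Yorkie activity. Anyone inferring Yorkie's state would need transcriptional reporters and enhancer occupancy.

That bypass may well operate in your discs, but you want the protein level itself, and the ranking holds whatever causes the loss. Use ordinary anti-DIAP1 staining with identical, unsaturated imaging settings. Subtract background, calculate the posterior-to-anterior ratio for each disc, and choose the insertion with the lowest mean.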